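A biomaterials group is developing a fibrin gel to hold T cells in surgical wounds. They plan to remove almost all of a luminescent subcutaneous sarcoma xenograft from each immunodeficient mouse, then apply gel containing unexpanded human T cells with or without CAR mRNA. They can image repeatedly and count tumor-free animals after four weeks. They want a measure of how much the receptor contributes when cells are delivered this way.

Let log burden change at rate g − b(t) − c(t), representing growth, background killing and CAR killing. Background killing alone can eliminate most small remnants, so both arms may finish at the detection floor. However, c acts around days 2–8, while b becomes evident around day 8. Subtracting each mouse's postoperative log signal removes starting size. Subtracting the same-donor mock group's mean change then removes g and b, leaving accumulated CAR killing while signals remain measurable. Make that early difference primary, and consider five-day expansion to reduce b. This timing is unverified in gel, so pilot it.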